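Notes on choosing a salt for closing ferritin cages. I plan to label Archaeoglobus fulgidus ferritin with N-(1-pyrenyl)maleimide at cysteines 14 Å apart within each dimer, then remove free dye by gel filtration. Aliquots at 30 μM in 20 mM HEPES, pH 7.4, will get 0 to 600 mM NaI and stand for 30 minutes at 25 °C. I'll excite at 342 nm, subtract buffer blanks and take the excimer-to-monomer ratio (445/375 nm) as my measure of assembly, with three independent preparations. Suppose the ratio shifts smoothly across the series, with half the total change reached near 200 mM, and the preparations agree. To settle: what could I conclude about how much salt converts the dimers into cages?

Your ratio measures assembly only if the salt changes the emission through the protein alone. HEPES and the incubation at 25 °C are common to all aliquots, gel filtration deals with free dye, and sodium supplies the intended ionic strength. Iodide, however, is also an efficient collisional quencher of fluorescence, and pyrene's long excited-state lifetime makes it an easy target.

For an accessible pyrene conjugate, a rough quenching constant of a few to tens per molar is reasonable. Even 5 per molar halves the emission at 200 mM, so the effect is on the scale of your whole transition. Taking a ratio would help only if both bands were quenched equally. Monomer and excimer have different lifetimes and exposure, and quenching the excited monomer also competes with excimer formation. That can give a smooth, saturating curve with no assembly at all. Buffer blanks contain no pyrene and cannot correct it, and every preparation would reproduce it.

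Iodide also associates with hydrophobic protein surfaces more than chloride does, so its true assembly midpoint may not transfer to another salt. That is probably the smaller problem. The label position adds another uncertainty, because both pyrenes sit within one dimer and can form excimer without a cage. Their signal reports a local change that has to be calibrated against particle size.

You could conclude that NaI changes the probe's emission with a midpoint near 200 mM, but not that half the dimers have become cages there. Cages may well form over this range, but quenching will probably distort or dominate the curve. Repeat the titration with NaCl, or with MgCl2 over roughly 0 to 20 mM, and check it by size exclusion or light scattering on labelled and unlabelled protein. Replacing chloride with iodide at constant total salt, in samples confirmed to remain cages, would expose the quenching. If you need NaI itself, take its midpoint from the size measurement.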